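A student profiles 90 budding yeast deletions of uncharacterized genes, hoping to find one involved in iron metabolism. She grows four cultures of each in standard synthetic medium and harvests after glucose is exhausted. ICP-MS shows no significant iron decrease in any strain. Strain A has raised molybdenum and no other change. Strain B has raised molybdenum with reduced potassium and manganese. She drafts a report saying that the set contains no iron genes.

**1. Does normal iron justify her conclusion?**

No. With nutrients plentiful, losing high-affinity iron uptake can increase Mo without significantly shifting Fe, Cu, Co, Mn or Zn. This pattern is known from a single screen, so she should verify it with fet3Δ, ftr1Δ, ctr1Δ and iron-limited wild type.

**2. How should she pick candidates?**

After biomass and plate normalization, she should compute Z = (strain value − reference median) / robust standard deviation. A strain qualifies at roughly Mo Z ≥ 3.5, Fe Z ≤ −3.5 or Cu Z ≤ −3.5. The last two matter because uptake mutants do lose those metals in some laboratories.

**3. What might A and B be, and how can she tell?**

A is possibly iron deficient, either directly or through poor delivery of the copper that iron uptake requires. B suggests the leading alternative, a mitochondrial defect. Both assignments are provisional. Before considering molybdate transporters, she should test chelator sensitivity and iron-regulon induction, see whether iron or copper normalizes Mo, compare glycerol growth with and without supplements, and record spent-medium pH.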